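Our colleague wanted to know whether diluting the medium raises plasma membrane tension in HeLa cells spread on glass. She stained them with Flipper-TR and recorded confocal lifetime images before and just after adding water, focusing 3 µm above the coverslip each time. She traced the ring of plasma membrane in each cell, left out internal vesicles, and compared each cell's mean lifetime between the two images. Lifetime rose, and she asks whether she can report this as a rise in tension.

Membrane adhered to glass has a Flipper-TR lifetime about 0.25 ns shorter than free membrane. Bottom-plane images capture both at the cell outline, which produces a bright rim 1–2 µm wide regardless of actin activity. Edge-to-centre measurements there must be judged beyond the rim, ideally against actin-arrested cells.

Her images, however, were taken 3 µm up, so both measurements contain only free membrane. No rim exclusion or arrested baseline is needed. She should subtract before from after for each cell, average those differences, and report the increase in nanoseconds as consistent with higher tension.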